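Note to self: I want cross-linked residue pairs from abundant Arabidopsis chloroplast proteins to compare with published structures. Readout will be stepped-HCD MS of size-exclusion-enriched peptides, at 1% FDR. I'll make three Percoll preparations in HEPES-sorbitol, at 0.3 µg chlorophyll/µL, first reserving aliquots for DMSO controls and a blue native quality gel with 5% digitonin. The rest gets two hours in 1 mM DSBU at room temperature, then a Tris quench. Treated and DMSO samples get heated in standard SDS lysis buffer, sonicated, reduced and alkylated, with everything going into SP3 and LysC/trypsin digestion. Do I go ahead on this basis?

A chloroplast coming off Percoll into HEPES-sorbitol is osmotically supported, and neither buffer component offers a primary amine to compete for DSBU. The control and gel aliquots leave at this point. Could 5% digitonin rearrange the complexes being cross-linked? It touches only the reserved gel material, so it reaches neither the reaction nor the mass spectrometer.

DSBU then arrives, crosses membranes and meets lysines on crowded stromal and thylakoid proteins. At 0.3 µg chlorophyll/µL, total protein should be a few milligrams per millilitre, for which 1 mM is a reasonable dose. Labelling will favour Rubisco, ATP synthase and the photosynthetic complexes, but abundant proteins are the stated target.

What happens during two hours on the bench? Some envelopes may break and some complexes may loosen. Meanwhile, the NHS esters are reacting and hydrolysing, so linking is weighted towards the earlier part of the incubation. That drift would matter for capturing a fleeting physiological state. It matters much less for residue pairs within stable folds and assemblies, and the native gel already reports on the starting material.

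Tris consumes the remaining reagent before SDS unfolds anything, so newly exposed lysines should not acquire false partners. Will an existing link survive heating, sonication and reduction? DSBU forms amide bonds at lysines and has a urea spacer with no disulfide, so it should remain intact until collisional fragmentation. Heating may aggregate some hydrophobic thylakoid proteins, but the whole lysate enters SP3, leaving no discarded pellet in which to lose them.

On the beads, the protein is washed free of SDS, sorbitol and much of the pigment. Modified lysines resist cleavage, but unmodified lysines and arginines remain available. The resulting linked peptides tend to be large, which is what size exclusion selects for, and stepped HCD supplies both linker doublets and backbone fragments for identification at the stated FDR.

Nothing along that route undermines the comparison with known structures, so go ahead with the three preparations as written.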